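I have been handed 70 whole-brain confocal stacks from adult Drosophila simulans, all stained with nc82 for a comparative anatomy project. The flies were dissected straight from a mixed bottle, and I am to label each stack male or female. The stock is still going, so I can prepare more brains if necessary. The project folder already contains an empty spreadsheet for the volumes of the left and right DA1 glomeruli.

Before tracing glomeruli, I should ask where the sexes differ most. In D. melanogaster, the answer is the protocerebrum, where regions that cut across the traditional compartments are about 40% larger in males. They show in raw nc82 slices and allow nearly perfect sexing, whereas glomeruli alone may leave roughly one brain in seven mislabeled.

That accuracy is not established for simulans, so I need to check it.

I will dissect flies of known sex and allow two to three days at 4°C in each antibody. Comparing single slices at equal depths, I will look first for an expanded ring around the mushroom body peduncle, a thicker arch above the central complex, and a larger lateral junction where they meet. Next comes the pars intercerebralis region at the dorsal midline. DA1 will only be corroboration.

Then I will score a fresh, coded set of known sex. If I get nearly all of them right, I can label the 70. If I cannot, despite sound tissue and staining, I will register known males and females to a shared template and map this species' own volume differences.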